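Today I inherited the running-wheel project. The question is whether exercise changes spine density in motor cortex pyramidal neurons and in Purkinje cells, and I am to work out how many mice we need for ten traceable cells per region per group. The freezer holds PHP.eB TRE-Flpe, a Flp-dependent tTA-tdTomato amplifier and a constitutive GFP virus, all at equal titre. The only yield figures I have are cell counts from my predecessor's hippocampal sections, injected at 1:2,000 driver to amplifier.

Each red cell in those counts arose because leaked Flpe recombined an amplifier, after which tTA drove further expression. The counts therefore reflect how easily hippocampal neurons start that loop. My targets differ in viral copy number, promoter activity and leakiness, so I cannot budget mice from them. At 1:2,000 I might have no Purkinje spines to measure.

I need a pilot first, centred on 1:300 for cortex and 1:30 for cerebellum. Each tube gets 3 µl of amplifier, 1 µl of twofold-diluted GFP virus and 1 µl of driver, diluted a hundredfold for cortex or tenfold for cerebellum. I will also try roughly three times more and less driver, in replicate. The amplifier stays fixed, since thinning the entire mixture cuts activation disproportionately.

Three weeks after injecting 250 nl, I will count red cells among green targets and pick ratios giving separable dendrites slightly off centre. Even a good cerebellar section may offer just one or two cells. Evidence for that yield is slim, so my own count of traceable cells per mouse will set the animal numbers.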